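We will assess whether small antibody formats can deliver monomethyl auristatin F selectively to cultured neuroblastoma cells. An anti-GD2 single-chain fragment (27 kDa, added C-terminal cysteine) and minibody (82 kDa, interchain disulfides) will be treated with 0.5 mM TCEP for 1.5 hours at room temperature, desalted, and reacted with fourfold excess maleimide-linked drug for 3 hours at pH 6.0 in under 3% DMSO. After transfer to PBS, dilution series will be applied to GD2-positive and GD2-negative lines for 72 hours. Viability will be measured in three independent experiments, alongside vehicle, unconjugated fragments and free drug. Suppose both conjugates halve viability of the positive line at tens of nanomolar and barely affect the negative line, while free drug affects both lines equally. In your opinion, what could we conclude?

The useful comparison is between free and conjugated drug. Free monomethyl auristatin F affects both lines equally, so the negative line is not simply more resistant to the payload. The drug is also charged and crosses membranes poorly, so efficient killing generally depends on a carrier bringing it into the cell. A difference that appears only after attachment to an anti-GD2 fragment therefore points to binding and uptake through GD2.

Could reduction and conjugation have damaged the binding sites? The single-chain fragment's added cysteine and the minibody's interchain disulfides lie away from the antigen-binding loops. The disulfides that stabilise the variable domains are buried and should largely survive 0.5 mM TCEP at room temperature without denaturant. At pH 6.0, maleimides strongly favour thiols over lysines, and under 3% DMSO is unlikely to unfold either protein. More decisively, lost binding would weaken killing of the positive line and narrow the gap between the lines. It could not create the selectivity seen here, so any such damage leaves the conclusion intact.

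The remaining controls suit the question. Vehicle sets the baseline, and the unconjugated fragments show how much effect, if any, comes from GD2 binding alone at matching concentrations. Seventy-two hours allows time for uptake, lysosomal processing and mitotic arrest, and three independent experiments are reasonable for establishing a large difference between the lines, although similar potencies would not justify ranking the two formats.

With the unconjugated fragments showing little effect at those doses, as expected, we could conclude that both the single-chain fragment and the minibody deliver active monomethyl auristatin F selectively to the GD2-positive neuroblastoma cells in culture, halving viability at tens of nanomolar while largely sparing the GD2-negative cells.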